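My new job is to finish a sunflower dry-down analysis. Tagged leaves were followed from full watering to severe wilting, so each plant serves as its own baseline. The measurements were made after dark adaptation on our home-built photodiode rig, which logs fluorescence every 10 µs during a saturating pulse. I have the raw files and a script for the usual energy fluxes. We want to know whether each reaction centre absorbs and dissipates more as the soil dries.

Pairing removes differences between plants, but it cannot remove a bias that changes within a leaf. The script treats photosystems as independent, although closed centres can pass excitation to open ones and depress the early slope. If wilting weakens that connectivity, my baseline is underestimated most, and fluxes could appear to climb without really changing.

First I'll confirm that the lamp and detector have settled by 50 µs. Then I'll pull out F50, F100 and F300, named for their times in microseconds, plus FJ at 2 ms and the peak Fm.

The observed early rise is W = (F100 − F50)/(FJ − F50). Independent units would give WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). With VJ = (FJ − F50)/(Fm − F50), the curvature is C = (WE − W)/[VJ × W × (1 − WE)].

Every leaf on every date gets its own multiplier, 1 + C, applied to all four fluxes with F50 as origin. After inspecting negative or extreme values, I'll run the repeated-measures analysis on both versions and on connectivity, p = C/(C + VJ). These are model estimates, so I'll flag any trend that correction erases or reverses.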